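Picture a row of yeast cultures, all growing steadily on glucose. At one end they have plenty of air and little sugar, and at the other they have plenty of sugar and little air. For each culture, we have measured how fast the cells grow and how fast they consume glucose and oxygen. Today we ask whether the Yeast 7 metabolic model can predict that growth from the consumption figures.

You would naturally fix both uptakes and maximize growth. Do that, but also set the bounds of r_1117 to (0, 0) throughout. This reaction transports aspartate across the mitochondrial membrane in a way that has no known experimental backing. Left open, it completes a loop that probably supplies energy without respiration. Your well-aerated predictions look fine, while those at high glucose-to-oxygen ratios come out too large.

What if that end still overshoots? Pin growth at its maximum, minimize the sum of absolute fluxes, and examine whichever loops remain. Adjust ATP maintenance only afterward, since it cannot repair a faulty network.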